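A hasty reader credits gut bacteria with all the acid by which a fermented food exceeds a water control. Yet the digested food can bring acid with it, despite dialysis and for unknown reasons. An acid that the bacteria consume may then appear to be their product.

Likewise, a dead mutant of the respiratory enzyme complex I can seem active. A second enzyme, carried through purification from yeast, oxidises the same substrate, NADH, and an enzyme-free blank misses it. In both cases, the reading has two sources and the control misses the unwanted one.

Exercise.

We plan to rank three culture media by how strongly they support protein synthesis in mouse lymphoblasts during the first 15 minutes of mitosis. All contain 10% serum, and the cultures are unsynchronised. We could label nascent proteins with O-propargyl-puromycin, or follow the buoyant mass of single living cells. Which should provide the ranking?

Solution. Use the label, because mass sums everything that a cell acquires. Early mitotic cells swell, and solutes probably enter with the water. Like the imported acid or the stray enzyme, these would be credited to the wrong process, and G2 cells cannot serve as their blank. A medium that encouraged swelling could wrongly come first.

Give ten-minute pulses, and identify prophase cells by phospho-histone H3 together with cyclin A. Even if labelling rises, a simultaneous rise in mass accumulation may come from swelling. Before quoting those slopes as biosynthesis, repeat the weighing in each medium with EIPA, initially 10 µM, to inhibit swelling. Confirm that swelling is suppressed, that G2 growth continues, and that labelling is the same with and without the drug.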